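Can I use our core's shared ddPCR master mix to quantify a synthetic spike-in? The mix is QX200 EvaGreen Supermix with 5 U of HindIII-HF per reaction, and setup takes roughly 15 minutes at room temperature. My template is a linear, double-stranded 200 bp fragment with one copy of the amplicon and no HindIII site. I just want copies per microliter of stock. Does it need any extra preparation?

It only needs diluting into the instrument's counting range.

The enzyme in that mix would be a concern if your measurement depended on it. Fifteen minutes at room temperature with that much HindIII-HF in EvaGreen Supermix leaves plasmids supercoiled and genomic DNA mostly unbroken. Someone trying to open a plasmid or separate tandem copies should therefore examine digestion in the mix on a gel and move to an enzyme that cuts there.

Your fragment is already short and linear, and each molecule carries just one target. The molecules will distribute among droplets independently, so counting them gives exactly the quantity you want. With no HindIII site, the fragment also cannot be cleaved within its amplicon by that enzyme. The answer is the same however well HindIII-HF performs, and a digestion gel would tell you nothing useful.

Use the shared mix as it is, include your normal no-template control, and multiply the reported concentration by the total dilution, including the dilution into the reaction.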